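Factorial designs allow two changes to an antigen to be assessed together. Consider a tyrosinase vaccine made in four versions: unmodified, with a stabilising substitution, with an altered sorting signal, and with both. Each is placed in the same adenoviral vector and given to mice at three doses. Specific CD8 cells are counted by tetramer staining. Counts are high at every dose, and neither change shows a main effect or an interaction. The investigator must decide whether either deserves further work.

All four versions reached the mice through one potent vector, which worked well even at the bottom dose. Such delivery can conceal a better antigen. Dilution reduces the number of transduced cells, but each may still make ample antigen from a mediocre design. This explanation is unproven and the evidence is narrow, so test whether the tie survives weaker delivery.

Repeat the four arms as mRNA in lipid nanoparticles, priming and boosting intramuscularly. Pilot unmodified tyrosinase at 1.5 µg, adjusting until responses lie above background but well below the adenoviral level. Begin with about ten mice per arm, stain with wild-type tetramers, and calculate each version's ratio to wild type, with a confidence interval, within each platform. Because sorting may matter in antigen-presenting cells, also compare the vectors in dendritic cells from about six human donors.

Retain a correctly folded version that wins reproducibly and is no worse in adenovirus. Reject it when these comparisons also exclude a useful gain. Tumour protection and benefit in the final vector require their own experiments.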